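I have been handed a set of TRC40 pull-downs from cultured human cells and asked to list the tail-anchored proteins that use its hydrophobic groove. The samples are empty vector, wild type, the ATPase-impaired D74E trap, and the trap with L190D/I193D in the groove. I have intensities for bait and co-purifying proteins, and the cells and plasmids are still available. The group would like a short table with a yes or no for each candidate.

A quick table would put "no" beside everything that still binds L190D/I193D, and could throw out real clients. Those aspartates may leave a groove with different preferences, since golgins with a central transmembrane histidine stay bound or become enriched.

So I will annotate the segments first and mark central histidines. I am tempted to expect proteins with backup pathways to be the exceptions, but that confuses needing TRC40 with how they bind it. Sec61β localizes without the pathway and still needs the groove to be trapped.

Next I need D74E/L190K/I193K, pulled down alongside the others from detergent-free, ultracentrifuged cytosol. I will divide each client by bait, compare with D74E in both directions, and confirm on blots.

My table needs three categories. Loss with aspartates supports ordinary groove binding. Retention with aspartates and loss with lysines suggests charge-sensitive groove binding. Retention with both suggests another mode, perhaps chaperoning.

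The electrostatic explanation is unproven and comes from a few related golgins, so I will mutate the histidine before claiming it causes retention.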